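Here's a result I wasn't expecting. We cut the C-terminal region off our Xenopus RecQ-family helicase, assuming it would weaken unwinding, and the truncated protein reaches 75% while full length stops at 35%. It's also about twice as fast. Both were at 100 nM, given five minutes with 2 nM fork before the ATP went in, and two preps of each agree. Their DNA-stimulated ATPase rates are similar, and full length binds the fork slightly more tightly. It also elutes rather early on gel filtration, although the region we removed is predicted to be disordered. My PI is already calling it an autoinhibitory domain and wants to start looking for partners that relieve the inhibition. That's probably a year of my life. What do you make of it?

I believe the result, but my first suspicion is that the tail makes the protein self-associate, leaving much of it in complexes that unwind poorly. Disordered regions often do this, and it would fit the early elution, tighter binding and lower plateau. Five minutes at a fiftyfold excess over DNA without ATP gives such complexes every chance to form. The similar ATPase rates also argue against a switched-off motor, although the tail could still affect how hydrolysis is coupled to unwinding.

I'd first change the order of addition. Giving ATP first can roughly double both plateau and rate for the yeast RecQ helicase Hrq1, though yours may differ. For both proteins, compare your usual start with five minutes in ATP and magnesium followed by DNA, across about 2 to 200 nM enzyme, with an ATP regenerating system and matched final concentrations. If full length catches up when diluted, the gap probably reflects assembly. If it catches up with ATP first, the gap depends on your protocol, but needn't involve assembly, since monomers can benefit too. Then use mass photometry at 100 nM or below, with and without ATP and fork, or SEC-MALS if that's easier. You need a true mass because a disordered tail can make even a monomer elute early.

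The next possibility is that the tail promotes strand annealing, as it does in several RecQ helicases, so that full length rezips its own product. Give each protein the two separate strands without ATP and follow duplex formation. Also repeat the unwinding with a ten to twentyfold excess of unlabelled trap strand, added at the start of the reaction. If that closes the gap by lifting full length, annealing is the likely explanation. If both yields fall, the trap may be capturing enzyme.

Autoinhibition becomes a good bet if full length is monomeric and remains slower at low concentration, with ATP first and with a trap. I'd then make a few nested truncations and add the tail back as a separate fragment, looking for a discrete inhibitory element that would also make good bait for partners.

Ask your PI for three weeks to do this before committing the year. Control of assembly or annealing could be a good story too, but would lead to quite different experiments.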